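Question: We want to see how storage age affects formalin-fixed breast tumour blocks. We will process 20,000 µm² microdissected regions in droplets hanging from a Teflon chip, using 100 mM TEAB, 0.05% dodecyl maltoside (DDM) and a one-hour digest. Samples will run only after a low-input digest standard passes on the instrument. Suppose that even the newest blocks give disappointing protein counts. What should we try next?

Best answer: Most people would suspect the mass spectrometer, but a passing standard points you back to the preparation.

Look at what you include purely to prevent losses. When yield is poor, the instinct is to add more of it, but where those losses are already small, you may buy only side effects. Your DDM is meant to stop adsorption, of which there is probably little on this chip. In hanging droplets it can actually lower counts, with no helpful low dose, and the mechanism is unknown. Raising it could leave you even fewer proteins to follow across block ages.

So try removing it, and dilute the buffer as well. Use 13 µL of plain 25 mM TEAB, heated at 90 °C for 40 minutes. Since experience varies between labs, run the same buffer with your 0.05% DDM alongside, taking at least five matched regions per condition from one block. Search them separately, and choose on identifications, coefficients of variation and missed cleavages.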